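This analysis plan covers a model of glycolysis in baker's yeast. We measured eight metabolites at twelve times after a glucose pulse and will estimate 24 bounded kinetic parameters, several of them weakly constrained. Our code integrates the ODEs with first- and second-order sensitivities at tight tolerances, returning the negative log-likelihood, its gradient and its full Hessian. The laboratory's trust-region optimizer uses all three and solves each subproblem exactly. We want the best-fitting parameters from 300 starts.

We will keep the exact solver. It can be a poor default when curvature comes from Gauss-Newton, BFGS or SR1, probably because it follows their errors more closely than a step confined to the plane of the gradient and Newton direction. Our second-order sensitivities supply the true Hessian, up to integration error, so that reason for restricting the step is absent. Any substantial negative curvature belongs to the likelihood itself.

The analysis will proceed as follows.

1. We will set finite, biochemically plausible bounds, work with log parameters, and draw and save 300 starting points.
2. At a few of these points, we will check the gradient and Hessian against finite differences.
3. At each iteration, we will minimize the quadratic model over the full trust region, using the optimizer's usual scaling and reflection at bounds. Steps predicted to increase the objective will be rejected.
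4. We will divide the actual decrease by the predicted decrease. The radius will shrink when this ratio is below 0.25, and may grow when it exceeds 0.75.
5. We will apply the same stopping tolerances to every run and record integration failures.
6. We will count a start as successful if it ends within two negative log-likelihood units of the best fit. We will report the best parameters, the success count and successes per gradient evaluation. If the best value appears only once, we will add starts.
7. We will profile the likelihood to show which parameters the data constrain.

Having the true Hessian does not prove that the exact solver is faster. The evidence favoring the plane does not cover true Hessians, and laboratories report mixed results even with approximate ones. As a check, we will repeat a subset of saved starts with the two-dimensional option and compare both success measures against the best pooled fit.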